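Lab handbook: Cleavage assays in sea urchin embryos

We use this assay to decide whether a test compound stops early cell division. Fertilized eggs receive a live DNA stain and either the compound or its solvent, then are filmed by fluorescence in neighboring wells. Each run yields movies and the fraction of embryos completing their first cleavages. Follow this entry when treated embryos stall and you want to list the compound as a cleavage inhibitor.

A filmed embryo responds to the compound and the microscope together, and a compound can make otherwise tolerable imaging harmful. Solvent wells cannot reveal this, however well matched.

1. Compare filmed solvent controls with routine cultures. Poor cleavage suggests imaging or handling stress, although good cleavage leaves sensitization possible.
2. Split both treated and solvent embryos from each spawning into filmed and unfilmed dishes, matching stain, seawater, temperature and timing. This is the essential step, because it tests the compound without imaging.
3. Fix all four groups together and count cells and nuclei, so that scoring requires no movie.
4. Calculate solvent minus treated cleavage proportions, with and without filming. Subtract the unfilmed deficit from the filmed one to estimate the imaging-dependent part. Its approximate standard error is √[Σp(1−p)/n], using each group's proportion p and size n. Compare spawnings, because batches vary.
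5. List the compound as an inhibitor only if a deficit persists unfilmed. Call the failure imaging-dependent if the unfilmed confidence interval excludes a meaningful deficit. A wide interval calls for more embryos.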